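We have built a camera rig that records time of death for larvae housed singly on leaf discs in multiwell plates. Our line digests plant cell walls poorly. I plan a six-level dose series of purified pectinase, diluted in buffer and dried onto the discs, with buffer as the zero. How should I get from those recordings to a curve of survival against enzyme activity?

A curve fitted straight to that series could exaggerate what activity achieves, because each step up also supplies more edible protein. For larvae that cannot readily open leaf cells, micrograms on the surface can postpone death without catalyzing anything.

Run two more series at matching masses, one of boiled pectinase and one of serum albumin. Keep the wetting agent constant and spread all treatments across plates. Verify that the boiled stock is inactive and that the active stock still works after drying and ingestion.

Allocate wells on the assumption that both added curves lie about halfway between buffer and active enzyme. Resolving half the gap takes roughly four times as many larvae. Little is known about how protein rescue varies with dose, so pilot your lowest and highest levels first.

Fit a Cox model with preparation, dose and their interaction, accounting for plate. At each dose, plot the active-versus-boiled contrast as the effect of activity. Albumin versus buffer shows the effect of protein alone. Should boiled enzyme outperform albumin, test it for remaining activity and contaminants.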